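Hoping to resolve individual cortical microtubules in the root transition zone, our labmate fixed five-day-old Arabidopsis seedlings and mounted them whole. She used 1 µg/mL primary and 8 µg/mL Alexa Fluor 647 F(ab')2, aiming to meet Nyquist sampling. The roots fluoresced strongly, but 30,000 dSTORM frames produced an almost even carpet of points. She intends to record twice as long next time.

A longer movie will probably just thicken the carpet. Dense labeling only helps if molecules can be located one at a time. At 8 µg/mL, too many emit at once, and the deep illumination needed beyond the wall adds out-of-focus fluorescence.

Her best move is to use about 200 times less secondary while leaving the primary alone. She should incubate fresh roots in 0.04 µg/mL for three hours at 37°C, bracket that with 0.02, 0.1 and 0.4 µg/mL, and wash and postfix. After imaging just below the critical angle, she should rank the conditions by localization precision, using an estimate that includes background noise. The best one that preserves continuous filaments is her working concentration. If blinks are well separated but filaments look dashed, she has either gone too low or harmed the structure.

Such low doses have not worked for everyone, so she should inspect cross-sections of her own filaments. Single microtubules should measure 50-60 nm across, and pairs roughly 70 nm apart should show two peaks.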